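Read hastily, more cytokine means more recognition of infected cells. But T cells engineered to detect a viral surface protein can also release these signalling molecules on meeting free virus particles, and uninfected controls won't reveal it. My note from this reading is that a total can have contributors besides the one on the axis label.

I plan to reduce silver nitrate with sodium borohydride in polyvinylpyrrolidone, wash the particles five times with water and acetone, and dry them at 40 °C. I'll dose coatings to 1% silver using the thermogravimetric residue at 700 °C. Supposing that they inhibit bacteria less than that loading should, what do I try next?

My dose also rests on a total with one name attached. Weighing credits the target with everything that survives the treatment. Residue is my cytokine, silver my infected cells, and the free virus would be any heatproof passenger. That would leave the coatings short of silver while I blamed the particles' activity.

There is such a passenger. Borohydride becomes sodium borate, which acetone can precipitate afresh at every wash and which stays in the pan. Even a flat residue is only an upper bound on silver.

So before reformulating, I'll digest a weighed portion in nitric acid and measure silver by atomic absorption. If that falls short of the residue, I'll request boron and sodium analysis. For the next coatings, I'll divide the silver mass I want by the measured fraction.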